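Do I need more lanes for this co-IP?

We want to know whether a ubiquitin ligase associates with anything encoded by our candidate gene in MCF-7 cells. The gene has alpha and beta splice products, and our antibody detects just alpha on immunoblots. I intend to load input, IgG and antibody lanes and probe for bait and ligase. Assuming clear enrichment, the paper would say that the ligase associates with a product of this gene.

Best answer: Those lanes are enough for that sentence. You would add a beta blot and alpha-knockout lysate if you wanted to name alpha as the form involved, because selectivity on an immunoblot does not guarantee selectivity on beads, and IgG cannot expose the difference. An antibody to PKM2 is known to capture PKM1 this way. Your claim is about the gene as a whole, though, and it holds whether the ligase arrives with alpha, beta or both. Run the experiment as designed and keep your proposed wording.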